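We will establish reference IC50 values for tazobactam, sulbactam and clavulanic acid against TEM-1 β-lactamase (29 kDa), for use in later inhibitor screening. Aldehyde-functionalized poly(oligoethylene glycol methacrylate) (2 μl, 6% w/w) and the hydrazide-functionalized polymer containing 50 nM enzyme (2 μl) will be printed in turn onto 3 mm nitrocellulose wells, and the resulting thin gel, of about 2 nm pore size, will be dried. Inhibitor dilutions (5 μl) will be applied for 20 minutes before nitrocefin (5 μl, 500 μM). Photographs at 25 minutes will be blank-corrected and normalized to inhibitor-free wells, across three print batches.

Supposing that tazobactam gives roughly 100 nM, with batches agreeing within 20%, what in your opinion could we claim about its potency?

The proposal measures inhibition of an entrapped enzyme, so the natural question is whether the gel keeps inhibitor from reaching it and makes tazobactam look weaker than it is. That would require diffusion to take a substantial part of the 20-minute preincubation. These inhibitors are about 200–300 Da and roughly 1 nm across or less, so they can pass through a 2 nm mesh that retains the larger enzyme. Even allowing a tenfold slowing relative to water and a generous path of 100 μm, a rough diffusion time is a few minutes at most, and a thinner film would equilibrate in seconds. Restricted access is therefore unlikely to set the value.

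Entrapment or drying could also change the amount of active enzyme or its kinetics somewhat. Normalizing to inhibitor-free wells puts the curves on a common scale, although it does not guarantee the same IC50 as in solution. That equivalence is unnecessary for the stated purpose, because the reference inhibitors and later candidates screened on these wells will meet the same enzyme preparation under the same conditions.

All three reference compounds are mechanism-based inactivators, so their IC50 values depend on preincubation time and enzyme loading in any format. The result should accordingly be quoted with its protocol: 100 fmol of enzyme per well, 20 minutes of preincubation, 5 μl of 500 μM nitrocefin and a 25-minute reading. State also whether the inhibitor concentration refers to the applied solution or the final mixture. Agreement within 20% across three batches is adequate for recognizing severalfold differences between compounds.

You can claim that tazobactam is a potent inhibitor of TEM-1, with a reproducible IC50 of about 100 nM in this printed assay, and use that value as the benchmark for sulbactam, clavulanic acid and subsequent screening under the same conditions.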